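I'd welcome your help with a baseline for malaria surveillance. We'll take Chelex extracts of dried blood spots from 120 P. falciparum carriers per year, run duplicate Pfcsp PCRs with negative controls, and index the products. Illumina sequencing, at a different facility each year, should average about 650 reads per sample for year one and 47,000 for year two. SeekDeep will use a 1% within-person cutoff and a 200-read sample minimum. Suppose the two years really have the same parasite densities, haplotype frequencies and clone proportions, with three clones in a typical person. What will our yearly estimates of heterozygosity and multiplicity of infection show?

Amplicon sequencing samples the molecules in each PCR product, so a clone's read count roughly follows its share of the infection. SeekDeep clusters those reads, removes likely errors and keeps haplotypes that appear in both replicates and pass your cutoff. Extra depth helps only until clones above that cutoff are reliably seen.

A roughly seventyfold difference in depth does raise the question of whether year one will miss minority clones. At 650 reads, though, a 10% clone gives about 65 reads, a 5% clone about 32 and a 2% clone about 13, which is usually enough even when split between duplicates. At the 200-read minimum, a 5% clone still gives about ten. Year two could see much rarer clones, but the 1% cutoff discards them. The disagreement is therefore largely confined to clones near 1 to 2%, and to slightly commoner ones in the shallowest samples. With about three clones per person, most should lie well above that range.

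The two years should give essentially the same estimates. Multiplicity of infection will be around three in both, or a little less where clones share a Pfcsp haplotype or fall below the cutoff, and any year-one shortfall should be a small fraction of a clone. Heterozygosity will agree closely because it depends mainly on common haplotypes, counted across roughly 360 clones per year. Expect ordinary sampling variation and a usable baseline.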